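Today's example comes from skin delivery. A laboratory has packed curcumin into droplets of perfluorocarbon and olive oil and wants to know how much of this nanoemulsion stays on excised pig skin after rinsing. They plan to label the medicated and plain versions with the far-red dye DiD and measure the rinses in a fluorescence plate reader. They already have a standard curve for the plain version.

Can that curve serve for both? You might think so, because curcumin absorbs near 425 nm and DiD is excited at 644 nm. But that gap rules out only direct absorption and resonance energy transfer. These molecules are crowded into the same thin oil layer, and there curcumin dims DiD. The plain curve would underestimate the medicated droplets rinsed away, so you would overestimate retention.

Try DiR first. Although only two carbons longer, it is essentially unaffected by curcumin. The evidence is limited and the mechanism unknown, so check your own material.

For each dye, prepare emulsions with and without curcumin, keeping oil, cosolvent and processing identical. Resuspend them and read triplicates at fixed gain, neat and in twofold water dilutions to 1:16. Use 644/665 nm for DiD and 750/780 nm for DiR. At every dilution, calculate R = (loaded − blank)/(drug-free − blank). Accept a dye when R equals 1 within the scatter between independent batches. Failing that, each formulation needs its own standard curve.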